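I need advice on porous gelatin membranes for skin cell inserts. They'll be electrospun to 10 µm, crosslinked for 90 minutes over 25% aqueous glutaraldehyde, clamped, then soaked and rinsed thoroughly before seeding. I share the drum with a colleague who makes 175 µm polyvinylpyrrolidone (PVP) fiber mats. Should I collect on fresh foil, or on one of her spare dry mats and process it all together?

You might fear leaving PVP in the culture, but it stays soluble after glutaraldehyde, so your soak will remove it.

The choice matters earlier, while a water-sensitive material waits in humid air to be stabilized. Anything finely divided can soften and merge during that wait. On foil, your gelatin may thicken or even become a film, costing you the porosity you spun it for.

Use her mat. You couldn't safely guess this, since PVP itself collapses in the chamber, but it leaves the gelatin fibers distinct and unthickened, probably because it absorbs the water. Spin directly onto it, keep the stack desiccated, and crosslink it intact in the hood. Clamp it dry with the gelatin facing the cells, avoiding sharp bends, and only then dissolve the backing. Quench in 2 M glycine for four hours before washing. Run one foil sample as well, since nobody can yet tell you how large the difference will be.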